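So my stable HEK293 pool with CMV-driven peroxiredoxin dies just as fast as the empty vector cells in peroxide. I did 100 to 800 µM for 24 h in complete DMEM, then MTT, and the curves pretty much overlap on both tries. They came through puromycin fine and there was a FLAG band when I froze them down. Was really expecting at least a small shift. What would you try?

I'd first blot the cells you are actually assaying. Puromycin resistance doesn't guarantee expression, and pools can lose CMV activity or be overtaken by low expressers. Use an antibody against the peroxiredoxin itself as well as FLAG, because HEK293 cells already have plenty, and a clear FLAG band may add little to the total. FLAG immunofluorescence will show what fraction of cells express it. If expression is low or patchy, thaw an early vial, pick a few high expressing clones, or use lentivirus with an EF1α promoter.

If expression is good, the assay is the likeliest problem. A large peroxide bolus hyperoxidises typical 2-Cys peroxiredoxins and outruns thioredoxin recycling, so extra enzyme may buy very little survival. Treat both pools with 0, 25, 100 and 400 µM for 15 to 30 minutes and blot for peroxiredoxin-SO2/3. If the tagged protein is heavily hyperoxidised at doses below those that kill, switch to steady delivery with glucose oxidase, titrating from about 1 to 20 mU/mL.

Check whether your DMEM contains pyruvate, which consumes peroxide, and treat in pyruvate-free medium. Use freshly diluted peroxide and identical seeding, since the dose per cell strongly affects killing. Twofold steps can hide a modest shift on a steep curve, so run eight to ten doses closely spaced around the IC50. I'd use CellTiter-Glo or colony formation, as MTT depends on redox metabolism and HEK293 cells detach easily during medium changes. Catalase added to a few wells should protect fully and gives you a positive control.

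The tag could also be interfering. An N-terminal FLAG can disrupt targeting of PRDX3 or PRDX4, while a C-terminal tag can alter activity, so compare an untagged version.

If there is still no shift, peroxiredoxin probably isn't limiting for survival in these cells. Knockdown or knockout followed by rescue with wild type versus the peroxidatic cysteine mutant is then the more sensitive test, ideally with HyPer7 to measure peroxide handling directly.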